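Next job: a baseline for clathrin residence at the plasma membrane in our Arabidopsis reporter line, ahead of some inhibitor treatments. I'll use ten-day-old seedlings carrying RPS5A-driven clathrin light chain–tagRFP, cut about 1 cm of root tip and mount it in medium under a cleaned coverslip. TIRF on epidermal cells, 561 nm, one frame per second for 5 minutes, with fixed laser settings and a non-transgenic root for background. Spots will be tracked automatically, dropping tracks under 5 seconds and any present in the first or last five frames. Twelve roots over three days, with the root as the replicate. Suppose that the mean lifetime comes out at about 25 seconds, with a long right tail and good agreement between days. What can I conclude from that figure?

Your timing suits events of this length. A 25-second track spans about 25 frames, so sampling error is only a few percent. The usable window is about 290 seconds, and excluding tracks at its ends retains roughly 90% of 25-second events against 65% of 100-second events. If the standard deviation is around 20 seconds, that lowers the mean by only about 1.5 seconds. The five-second cutoff raises it and is part of your definition of an event.

Bleaching competes with real disappearance, but a spot carries roughly tens of fluorophores and recruits more as it grows. It would have to fade below detection within tens of seconds to set your mean. The long tail argues against a hard ceiling, and comparing tracks born early and late in each movie will reveal any progressive loss.

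I also considered whether tagRFP or RPS5A-driven expression alters clathrin. Tagged light chain generally incorporates well into coats, and nothing here suggests a gross disturbance. Missing two dim frames at each end would cost about four seconds, which affects the absolute figure modestly, while the same reporter will be present in every treatment.

You can conclude that detectable clathrin spots lasting at least five seconds remain near the membrane for about 25 seconds on average under these conditions, and that this is a reproducible baseline for your inhibitors. It averages over a mixed population, so assigning a duration specifically to productive endocytosis would need a second marker. Go ahead with matched vehicle controls, and report the distribution, spot density and fraction of persistent spots too, because pits frozen by an inhibitor would be dropped by your end-frame filter.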